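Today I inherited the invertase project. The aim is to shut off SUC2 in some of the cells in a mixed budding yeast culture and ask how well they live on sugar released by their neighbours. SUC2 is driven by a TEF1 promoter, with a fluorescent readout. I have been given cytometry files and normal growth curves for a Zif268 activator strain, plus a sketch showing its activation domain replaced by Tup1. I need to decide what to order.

I will put Tup1 on TetR instead of Zif268. The activator's growth curves cannot vouch for a repressor, and Zif268–Tup1 can leave nothing to pick, even when moderately expressed from a centromeric plasmid. Nine bases will match at dozens of places in the genome, and I could be shutting down an essential gene. TetR's 19-base operator makes chance matches far less likely.

Recruiting Tup1 through the Mig1 C-terminus might let me keep Zif268, but it can split cells into on and off populations, which would ruin my mixtures.

My order is therefore the HAC1 promoter driving TetR, an SV40 nuclear localisation linker and Tup1, plus the TEF1 promoter with four tet operators. That modified promoter without repressor will be my baseline. I will check that most cells are dark and that 50 µM tetracycline brings them all back.

The off-target explanation is inferred, and the growth evidence is only qualitative. Since my question concerns fitness, I will compare repressor and empty-vector growth on glucose in the final strain before mixing anything.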